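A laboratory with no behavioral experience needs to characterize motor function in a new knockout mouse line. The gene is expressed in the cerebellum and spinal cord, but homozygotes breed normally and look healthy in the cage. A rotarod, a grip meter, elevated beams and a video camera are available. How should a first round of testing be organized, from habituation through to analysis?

I would run a two-week battery, from least to most demanding, on 12 to 15 knockouts and as many wild-type littermates from heterozygous crosses. Use both sexes at 10 to 12 weeks, blind the tester, and practice on spare mice first.

In week one, handle mice for three days, then weigh them and film walking and hindlimb clasping. Measure forelimb and all-limb grip, averaging three to five pulls. Always allow 30 minutes of room acclimation and test at a consistent time.

In week two, train mice for two days to cross 80 cm of wide beam to a dark box, with padding below. Then film three crossings each on roughly 12, 10, 8 and 6 mm beams, keeping the belly and hindfeet visible. Classify each as a walk, crawl (belly dragging or clasping the sides) or failure, and score time and hindfoot slips. Impaired mice can sometimes crawl as fast as others walk. This varies between lines, so compare your own crawled and walked times. Finish with three days of rotarod, accelerating from 4 to 40 rpm over 300 seconds, with three daily trials 15 minutes apart. End trials at a fall or one full passive rotation.

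Treat the mouse as the experimental unit, using mixed models for repeated trials, including sex and checking weight, which affects grip and rotarod. Compare the proportion of trials walked, times and slips at each diameter. Slips or crawling with normal grip suggest a cerebellar or proprioceptive problem, whereas weak grip points toward motor neurons or muscle. If everything is normal, retest at 6 and 12 months, since deficits may emerge late.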